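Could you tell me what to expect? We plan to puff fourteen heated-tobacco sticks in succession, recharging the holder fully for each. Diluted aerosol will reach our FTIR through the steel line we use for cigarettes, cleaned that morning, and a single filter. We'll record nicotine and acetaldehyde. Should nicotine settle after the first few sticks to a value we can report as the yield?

Most people would ask about declining battery power, but your recharging takes care of that.

I'd look at how much material a dilute compound must touch before you detect it. Walls and fibres offer countless weak footholds, which together can remove a good share. When RNA is loaded into vesicles held on beads, for instance, the beads keep some and inflate the apparent cargo.

Your line and filter can keep nicotine too, but your detector sees only the remainder. Expect the first sticks' nicotine to coincide with acetaldehyde, while later peaks may shrink and trail behind. Condensate is probably building up, soaking up nicotine and letting it out slowly. Any plateau could therefore understate the yield, however well cigarettes behave. The evidence is thin, so I can't give you the size or onset.

Treat those fourteen sticks as a pilot, and plot yield and peak delay for each. Count from stick one, and stop before either drifts, with three or four as a first guess. Then clean the line and replace the filter, which should restore both signal and timing. Take your reported value from several such short runs, discarding nothing as conditioning.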